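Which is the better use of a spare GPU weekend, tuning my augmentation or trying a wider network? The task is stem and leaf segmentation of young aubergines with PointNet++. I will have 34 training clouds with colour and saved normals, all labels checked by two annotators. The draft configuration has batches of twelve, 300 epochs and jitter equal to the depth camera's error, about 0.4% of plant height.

Best answer: Bad labels would normally be my first worry, but your double checking makes them unlikely. What stands out is a small sample replayed almost identically. Under those conditions a model probably learns the individual examples by rote, and extra capacity does nothing to discourage it.

Your 34 aubergines will come round 300 times in virtually the same positions. Both network widths could miss stems on new plants, leaving you to blame the camera.

I would tune the augmentation, going far past plausible camera error. With tomato clouds that include colour and normals, jitter as small as yours barely registers, whereas 4-11% of height ruins the shapes and can lift stem F1 by around 15 points. That makes it worth testing in aubergine. On unit-height plants, sweep σ through 0, 0.02, 0.04, 0.08 and 0.12 with several seeds. Apply fresh, unclipped Gaussian noise to training coordinates alone, keeping the saved normals. Rank by validation stem F1, since the class average dilutes the effect, and search higher if it is still rising at 0.12.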